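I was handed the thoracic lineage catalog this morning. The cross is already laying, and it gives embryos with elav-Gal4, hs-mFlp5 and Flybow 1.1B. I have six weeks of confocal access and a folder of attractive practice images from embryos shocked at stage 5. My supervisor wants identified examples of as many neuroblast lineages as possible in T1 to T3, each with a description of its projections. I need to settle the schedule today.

I should run two separate cohorts, shocking one at stages 5–8 and the other at stage 11. Repeating the practice conditions is tempting, because a switch in the neuroectoderm ought to color everything descended from it. But the switch seems to happen in neuroblasts that have already delaminated, frequently after one division. With stage 5 alone, I could spend all six weeks waiting for good examples of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.

I'll collect for an hour at 25°C. Early plates get their only shock about 2.5–3.5 hours after laying, and late plates get theirs at about 6–7 hours. I'll seal the agar plates and try 28 minutes in the 37°C bath, changing that until I can tell clones apart.

Both sets then go to 14.5°C to damp further recombination. Early plates need 16–18 hours there and 5.5 hours back at 25°C. Late plates need 20 hours and then 2 hours. That final warm period improves fluorescence. I'll image living embryos at stages 16–17, with the unswitched GFP as my map of cortex and neuropil.

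My examples of early lineages must come from early plates, since a stage 11 switch leaves out several older progeny. Even then, I shouldn't reject an NB4-2 candidate for lacking RP2, or expect aCC and pCC in NB1-1 or TB in NB1-2. I'll name clones from their position and remaining axons, and list what is absent relative to dye-labeled references. Any lineage we need whole will require DiI on single neuroectodermal cells.

The timing is an inference from recovered clones, so I'll test it with a running table of lineage against cohort. If a row stays thin, I'll move the shock nearer that neuroblast's delamination before screening more. I won't promise a full set, particularly NB5-5.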